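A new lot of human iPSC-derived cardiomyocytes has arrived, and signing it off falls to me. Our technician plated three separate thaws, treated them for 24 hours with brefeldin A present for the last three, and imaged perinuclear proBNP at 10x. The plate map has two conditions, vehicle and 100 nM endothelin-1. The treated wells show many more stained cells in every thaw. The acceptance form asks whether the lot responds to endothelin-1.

Is staining enough for this? It falls short when test compounds are being declared inactive, because moderate NPPA or NPPB induction can go unseen and needs qPCR. Here the only stimulus is a full dose of endothelin-1, which proBNP staining detects well, and I am making no negative call on a weaker agent.

I'll score it the normal way, applying one intensity cutoff throughout, averaging the percentage of positive cells within each thaw, and comparing treatment with vehicle. If the increase meets our acceptance criterion, I'll sign the form.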